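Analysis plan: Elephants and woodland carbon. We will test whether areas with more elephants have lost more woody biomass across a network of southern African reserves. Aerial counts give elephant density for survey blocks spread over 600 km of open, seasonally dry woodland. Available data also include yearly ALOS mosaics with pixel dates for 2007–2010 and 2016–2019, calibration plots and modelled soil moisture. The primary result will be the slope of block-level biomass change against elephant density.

The slope depends first on removing path artefacts from the response. Neighbouring blocks share satellite paths, so an offset over a crowded reserve could create or conceal an apparent elephant effect. We will not rely on moisture correction, because mosaic striping can be only loosely tied to moisture, probably in part through provider processing. Unweighted means would also retain some of each offset.

Screening will begin with one-hectare linear power. For each of the 16 combinations of an early and a late year, annual change will equal 100 × (late − early) / (early × years elapsed). Inside windows measuring 240 km across track by 90 km along track, pixels sharing an acquisition interval in days will form a segment.

We will describe segments by their 25th and 75th percentiles of change and by the proportion of pixels above 10 Mg C/ha whose change exceeds the all-pair median. Any value beyond its 10th–90th percentile range, pooled over the window's segments and pairs, will trigger a flag. Windows will advance 80 km across or 30 km along track. Locations flagged in over half their windows will be removed from that pair.

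Period composites will use full-resolution backscatter, with each year weighted by the pairs it retains locally. Dates will receive identical weights. Both composites will be converted to biomass, and their difference divided by the weighted interval. Uncertainty will combine calibration error with weighted standard error, modelled against backscatter at stable sites. Block means will then enter the elephant regression.

Because the benefit relative to moisture correction is unquantified, we will require fainter path boundaries, little change at stable sites and preservation of documented clearings. We will refit the slope with alternative windows and thresholds, and without heavily striped years. Dense riverine forest will be excluded because backscatter saturates near 50–75 Mg C/ha. Damage lasting a year or two may be missed, and offsets affecting an entire period cannot be identified.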